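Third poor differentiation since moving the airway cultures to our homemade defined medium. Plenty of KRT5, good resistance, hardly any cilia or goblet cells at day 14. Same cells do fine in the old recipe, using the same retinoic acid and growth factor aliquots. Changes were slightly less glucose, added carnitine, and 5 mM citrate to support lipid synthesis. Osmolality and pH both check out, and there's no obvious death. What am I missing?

The citrate is my main suspect. At 5 mM it can block both ciliated and goblet differentiation in mouse airway cultures, even at normal pH. It may do so by feeding cytosolic acetyl-CoA and lipid synthesis, raising malonyl-CoA and suppressing the fatty acid oxidation that supports airway differentiation. It also chelates much of the calcium and magnesium in the medium without changing pH or osmolality much. Good resistance argues against severe calcium depletion, so I lean towards the metabolic effect, but leaving citrate out fixes either. Don't swap in 5 mM acetate, which can cause the same block.

The effect may not hold in every culture system, so check it in yours. Run the old recipe, the new one, the new one without citrate, and the old one plus citrate, with three inserts each from airlift. Check FOXJ1 and SCGB1A1 by qPCR around day 7 to 10, and keep some cultures to day 21 for cilia. To separate the mechanisms, add a citrate arm with calcium chloride titrated to match the old medium's ionised calcium, measured on a blood gas analyser or electrode. Rescue there points to chelation.

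If removing citrate doesn't help, restore the glucose, then drop the carnitine, though neither is a likely culprit. Also compare the full ingredient lists, since going defined can remove lipids and other factors supplied by pituitary extract or albumin.

Meanwhile, switch a few stalled inserts back to the old medium. They look healthy and may well differentiate over the next two weeks, which would save you a prep.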